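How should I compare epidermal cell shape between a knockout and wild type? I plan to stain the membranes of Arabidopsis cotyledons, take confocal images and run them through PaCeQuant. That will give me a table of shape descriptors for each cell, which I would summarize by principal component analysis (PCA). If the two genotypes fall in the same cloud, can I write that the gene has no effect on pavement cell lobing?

Best answer: You would need a second measurement first. In this tissue, PaCeQuant often returns smaller, less lobed cells than semi-manual outlining does, and a mutant that is more lobed by hand can share the wild-type cloud in a PCA. The software might be dropping or dividing big, convoluted cells. Alternatively, the methods may just select and trace cells differently, with the PCA burying a modest shift. Their relationship is nonlinear, so a fixed correction factor won't help.

If your genotypes overlap, go back to the same images.

1. Aim for two or three biological replicates, each with at least 60 cells from at least seven plants per genotype.
2. Hide the genotype labels and draw a diagonal across each field. Outline every in-focus cell that touches or crosses it, whether or not the software found it. This independent selection is the essential step.
3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower values of the last two generally mean more lobing.
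4. Test each measure against wild type separately, and calculate confidence intervals with plants as replicates.

A mismatch won't tell you which method is closer to the truth. For that, trace every complete cell in a few images per genotype and note which ones the software missed, split or drew differently. Run the same circularity test and PCA on both sets, with matching parameters, to distinguish measurement effects from analysis effects. Should the automated outlines turn out faulty, start by trying the hand sample for area, circularity and solidity, keeping automated lobe number and width for correctly outlined cells.

A marked loss of lobing does show up in PaCeQuant, and you can report one from tests of its individual parameters. Write "no effect on lobing" only if the intervals from your hand outlines exclude a biologically meaningful difference.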